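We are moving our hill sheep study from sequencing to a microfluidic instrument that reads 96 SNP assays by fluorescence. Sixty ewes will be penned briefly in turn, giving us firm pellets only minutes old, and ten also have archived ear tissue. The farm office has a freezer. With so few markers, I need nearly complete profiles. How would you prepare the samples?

Fluorescence assays also depend on recovering sheep cells from the pellet surface. Beside the pen, drop one pellet into your kit's starting volume of lysis buffer and shake it, keeping it whole. Lift it out, put the wash straight into a −20°C freezer, and extract from the wash alone within a month.

Avoid banking frozen pellets for later scraping, which can leave most markers blank. Simply steeping them helps little either. Washing is unproven for your species and instrument, so first compare call rates and genotypes with the archived tissue.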